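Why would more receptor give less response? I've been reading about P2Y1, which is partly active without its ligand. When cells make a great deal of it, it recruits its partner arrestin in advance, and adding a stimulating drug changes little or nothing.

My other reading concerns brain organoids. A light-driven enzyme making the messenger cAMP is expected to alter cell fate only from within cilia. Under prolonged activation it works from the cytosol too, possibly because sustained production swamps the boundary. The mechanisms differ, but each time a lavish supply seems to make two conditions look alike.

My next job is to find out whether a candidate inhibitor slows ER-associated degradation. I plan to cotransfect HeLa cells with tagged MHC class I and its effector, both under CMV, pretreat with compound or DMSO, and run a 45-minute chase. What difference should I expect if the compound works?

Here too I'd be seeking a contrast with one component in great excess, and a disposal route can clear only a small share of an oversized load. Class I corresponds to the receptor or the cAMP, and my DMSO lane to their compromised controls. If it barely decays, an inhibitor has nothing to rescue. I should expect similar lanes, and could discard a good compound.

CMV-driven class I can stay largely stable in HeLa even with ample effector bound, probably because endogenous ubiquitination and extraction factors are saturated. More effector can't replace those. I'll put class I under the weaker SFFV U3 promoter, try 50 to 500 ng per well of a six-well plate with total DNA fixed, and keep the lowest reliably quantifiable level. Then I'll titrate the CMV effector and confirm clear decay in DMSO before testing the compound.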